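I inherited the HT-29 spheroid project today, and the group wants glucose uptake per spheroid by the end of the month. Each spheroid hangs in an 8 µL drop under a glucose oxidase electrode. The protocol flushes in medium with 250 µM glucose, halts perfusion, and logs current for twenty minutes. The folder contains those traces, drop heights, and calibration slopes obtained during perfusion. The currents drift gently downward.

What catches my eye is that calibration happened in moving liquid, while measurement happened in a tiny, still drop. The electrode actually detects the enzyme's product, hydrogen peroxide, which perfusion normally sweeps away. If it lingers, a gentle drift could conceal the loss of most of the glucose, and dividing by the slope would badly understate uptake.

My first job is to learn whether that happens on this chip. I will repeat the protocol with an enzyme-free, hydrogel-coated electrode in every drop and leave some drops without spheroids. Because peroxide damages the enzyme, calibrations will bracket each run. If the enzyme-free signal is minor and empty drops read correctly once evaporation is counted, I can keep the direct conversion.

Otherwise, I need to follow two amounts, glucose g and peroxide p, with dg/dt = −kg and dp/dt = kE·g − kP·p. Here k is the enzyme constant kE plus the spheroid constant kS.

1. I will extend recordings to several hours, since twenty minutes is unlikely to resolve two decays.
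2. I will halt perfusion on a peroxide-only solution to obtain its clearance constant, kP.
3. From drop heights, I will fit V(t) = V0 − Et, then rescale background-subtracted current as y = I·V/V0.
4. I will fit y = a·exp(−kP·t) + c·exp(−kt), letting the measured kP tell me which exponent is which.
5. I will take kS = k − kE. For a thin coating collecting half its peroxide, kE ≈ S/(F·V0), with S the calibration slope and F Faraday's constant.
6. I will calculate glucose as C(t) = C0·exp(−kt)·V0/V(t) and uptake as kS·C(t)·V(t).

Similar drops should agree on kP, and occupied drops should hold less peroxide than empty ones. I will connect few drops, since both solutes travel between them. Complex exponents would suggest unmodeled transport delays.

I am assuming good mixing, a linear sensor, first-order uptake, and no peroxide removal by cells. Support for the reconstruction is thin, so I will also harvest drops for a glucose assay.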